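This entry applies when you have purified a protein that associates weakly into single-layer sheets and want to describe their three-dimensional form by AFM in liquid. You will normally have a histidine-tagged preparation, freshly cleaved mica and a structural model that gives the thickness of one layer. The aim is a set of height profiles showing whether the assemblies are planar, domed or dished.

1. Leave the tag and linker attached. They can tether the sheet loosely to negatively charged mica. Untagged protein may fail to adsorb, and recovering adsorption with magnesium and more protein can hide curvature, probably because direct contact flattens the sheet.
2. Use pH 6.5 buffer free of divalent cations, because histidines bind mica better as they protonate. Choose phosphate or MES for carboxysome proteins.
3. Add 50–100 ng and aim for islands, since exposed mica provides the zero of height. If the surface stays empty, drop half a pH unit or add slightly more protein before considering magnesium.
4. Rescan for up to an hour. Avoid glutaraldehyde, which can disrupt sheets, and analyze scans separately, because patches remodel.
5. Compare layer height with the model. An excess of around a nanometer is consistent with tethering.
6. Section individual patches and calculate slope as arctan(rim rise / horizontal distance).
7. Repeat with another linker if material allows. This guidance rests on a single protein family, and shape on mica need not match shape in cells.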